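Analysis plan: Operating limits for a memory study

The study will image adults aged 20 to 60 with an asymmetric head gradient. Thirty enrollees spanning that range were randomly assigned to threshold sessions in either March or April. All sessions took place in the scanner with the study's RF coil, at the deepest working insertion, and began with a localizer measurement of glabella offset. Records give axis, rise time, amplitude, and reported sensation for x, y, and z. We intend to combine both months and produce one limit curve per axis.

Combining threshold data can mislead when one set comes from a bench with unverified head placement or from an older group. Footward displacement and age both raise thresholds most on the face-stimulating left-right axis, so its limit can come out too high while the others seem sound. Here, both months sample the study's own population in the scanner at the same image-confirmed position. We will therefore pool them and perform the standard analysis, with no additional reduction for x and no further sessions.

1. We will code each presentation as stimulated or unstimulated. Participants who reached the hardware maximum without sensation will remain in the data, since removing them would bias thresholds downward.

2. We will express rise time τ and amplitude G as zero-to-peak values. Age and glabella offset will be centered on their means and entered as covariates φₖ.

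3. For each axis, we will model the probability of sensation as logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ.

4. We will obtain the median curve from G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2. Confidence intervals will come from resampling whole participants, because each person contributes many observations.

5. As routine quality control, we will display the two months at matched age and offset and tabulate where sensations occurred.

6. We will evaluate each curve at age 20 and the deepest working position, which represent the most sensitive intended conditions.

7. We will set operating limits below those curves using the facility's usual margin. Half of people feel stimulation at the median, and individual thresholds can differ more than twofold.

8. We will report the coefficients and limits together with the coil, ages, positions, and rise times that they cover. Sequence development will then proceed on those values.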